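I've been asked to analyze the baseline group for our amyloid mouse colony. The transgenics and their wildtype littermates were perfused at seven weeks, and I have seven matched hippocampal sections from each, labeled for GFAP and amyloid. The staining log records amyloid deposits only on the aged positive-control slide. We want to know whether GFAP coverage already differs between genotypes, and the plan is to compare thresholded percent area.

Is there any reason to distrust percent area here? It can mislead in plaque-bearing tissue, where astrocytes form bright clusters at deposits and may lose GFAP elsewhere, letting the two changes cancel. The evidence for that is mixed, and in older animals I would check it by measuring large clusters separately.

These mice are seven weeks old, though, and a working amyloid stain found no deposits in them. There are no plaques for astrocytes to gather around. A size filter would mostly pick out normal cells that happen to touch, so the existing plan is right.

I'll code the filenames, draw the hippocampus and its subregions, and use a single threshold throughout. After viewing the masks over the originals to make sure they follow the cells, I'll pool each animal's sections and calculate 100 × total positive area / total outlined area for each region. Then I'll compare genotypes with the mouse as the unit, accounting for litter and the number of regions tested. I can report that result as our baseline GFAP coverage.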